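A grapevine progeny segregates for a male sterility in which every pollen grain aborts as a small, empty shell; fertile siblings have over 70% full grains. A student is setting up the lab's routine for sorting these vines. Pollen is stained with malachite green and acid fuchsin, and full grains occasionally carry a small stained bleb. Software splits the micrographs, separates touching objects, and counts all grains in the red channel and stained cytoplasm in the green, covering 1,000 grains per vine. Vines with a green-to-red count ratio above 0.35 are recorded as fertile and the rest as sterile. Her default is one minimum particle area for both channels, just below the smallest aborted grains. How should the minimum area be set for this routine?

Let's start with what the two counts are. Red counts anything grain-like above the minimum area, full or empty, while green counts patches of stained cytoplasm. A sterile vine should therefore give a ratio near zero and a fertile one about 0.7 or more, so an error has to be large to cross 0.35.

The blebs catch my eye first. If the software cuts one off and it exceeds the minimum, a full grain could count twice in green. That would bias a viability percentage, but blebs sit on full grains, and sterile vines have none. They can only push a fertile vine further into the fertile class. Even if every full grain had a bleb counted only in red, 700 out of 1,700 would still be 0.41, and they are only occasional.

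Could something else pass for cytoplasm in a sterile sample? The shells are empty, so it would take stained debris or stray pollen, amounting to some 350 objects per 1,000 counted. Shell walls registering in green on that scale would mean the intensity threshold was failing to pick out cytoplasm at all, which is a separate matter from the area setting.

Now, what could be there and go uncounted? The small shells are the obvious candidates, but her minimum sits below the smallest of them. The cytoplasm of a full grain should comfortably exceed a collapsed shell in area, so it passes too. Unseparated clumps and grains cut at image borders will shift the counts a little, but she would have to lose half the full grains from green alone to misclassify a fertile vine. Sampling error on 1,000 grains is only about 1.5 percentage points.

A larger minimum in green might tidy the percentages, but it wouldn't change which vines get which label. She should keep her default of one minimum area for both channels, just below the smallest aborted grains.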